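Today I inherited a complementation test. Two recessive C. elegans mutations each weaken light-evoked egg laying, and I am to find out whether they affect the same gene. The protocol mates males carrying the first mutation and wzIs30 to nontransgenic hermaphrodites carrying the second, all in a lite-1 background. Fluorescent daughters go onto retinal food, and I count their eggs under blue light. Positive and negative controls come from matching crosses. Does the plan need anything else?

The name wzIs30 makes me think about copy number. Some animals homozygous for this integrant develop abnormal HSNs, an observation from bench work that comes without counts. That matters when one assays a true-breeding transgenic stock, because a background that happened to be more susceptible could appear to have a signaling defect.

Here, though, the transgene comes only from the father. Every fluorescent daughter has one copy, and so does every control. Heterozygotes have normal-looking HSNs, and one copy reliably evokes laying in control animals. I don't need to know why homozygotes have trouble. If it is excess expression, my animals have the lower dose. If it is a recessive lesion at or near the insertion, they have an intact chromosome from their mother.

The usual interpretation therefore applies. A weak response in daughters carrying both mutations indicates failure to complement, and a normal response indicates complementation. I will set up the crosses as written and score the daughters against their controls.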